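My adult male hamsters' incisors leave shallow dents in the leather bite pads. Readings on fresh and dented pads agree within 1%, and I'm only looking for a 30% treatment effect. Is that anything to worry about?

No, that's nothing to worry about. Shallow dents are normal, and the give in the leather protects the teeth and encourages a firm bite. You've already done the right check, and a 1% difference is negligible beside a 30% effect.

Carry on, and replace a pad when it tears, gets soggy or wears thin enough that the incisors might reach the metal. Cut spares from the same piece of leather so that thickness, and therefore gape, stays the same in both groups.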